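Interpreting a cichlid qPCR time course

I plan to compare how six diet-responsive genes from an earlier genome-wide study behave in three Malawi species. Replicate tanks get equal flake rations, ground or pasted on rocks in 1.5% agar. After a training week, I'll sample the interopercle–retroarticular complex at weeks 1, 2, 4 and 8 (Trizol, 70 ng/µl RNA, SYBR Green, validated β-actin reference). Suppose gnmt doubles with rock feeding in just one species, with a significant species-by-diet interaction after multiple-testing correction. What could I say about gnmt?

Let's write down the comparison: rock versus ground food within each species, then those ratios across species. Fixed species differences in baseline expression or tissue composition cancel, and β-actin is validated. Primer efficiency cancels less perfectly, but a true doubling gives one cycle at perfect efficiency and about 1.1 cycles at 90%. That cannot plausibly hide a doubling in two species.

What else differs between treatments? Rock feeding brings agar and may change intake, which needn't cancel if one species scrapes better. Since gnmt participates in methionine metabolism, we should consider that. However, the flake and ration match, dilute agar adds little nutrition, and the fish have had a training week. We would probably need a substantial intake gap to double expression in this tissue, and that should show up as leftovers or different growth.

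We also chose genes already known to respond to diet. That would matter if we generalised to the whole bone regulatory network, but it doesn't bias a fresh measurement of gnmt in new fish.

So, with tanks as our replicates, we can say that gnmt's expression response to feeding regime differs among these species in the interopercle–retroarticular complex. It roughly doubles with rock feeding in one, over the sampled times supporting that effect, with no detected change in the other two. The corrected interaction directly supports species-dependent plasticity in this gene's expression. Whether gnmt responds directly to mechanical load or drives bone remodelling is a separate question.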